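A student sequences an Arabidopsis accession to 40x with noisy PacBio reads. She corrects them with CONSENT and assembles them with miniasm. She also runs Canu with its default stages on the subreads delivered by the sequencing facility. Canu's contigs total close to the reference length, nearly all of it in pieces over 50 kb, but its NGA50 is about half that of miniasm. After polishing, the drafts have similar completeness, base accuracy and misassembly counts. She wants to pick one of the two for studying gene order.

**Question 1. When would a low Canu NGA50 point to unsuitable read preparation?**

It would do so when an outside tool such as CONSENT had replaced Canu's correction stage. On genomes near 100 Mb, that can lower NGA50 by an order of magnitude or more and leave much of the genome unassembled, although the same reads serve miniasm well. The remedy is to repeat Canu from raw reads.

**Question 2. Does that apply to her run?**

It does not. Canu received the facility's subreads and ran its default stages, so it corrected the reads itself. The CONSENT output went only to miniasm. Her length figures agree with this, because a collapsed assembly would fall far short of the reference, especially in contigs over 50 kb. She has no reason to repeat the Canu run.

**Question 3. Which draft should she take?**

She should read the comparison at face value and use the polished miniasm draft. She has compared two complete pipelines on real data, and miniasm can legitimately win. With the other quality measures alike, longer correctly aligned blocks are more useful for gene order.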